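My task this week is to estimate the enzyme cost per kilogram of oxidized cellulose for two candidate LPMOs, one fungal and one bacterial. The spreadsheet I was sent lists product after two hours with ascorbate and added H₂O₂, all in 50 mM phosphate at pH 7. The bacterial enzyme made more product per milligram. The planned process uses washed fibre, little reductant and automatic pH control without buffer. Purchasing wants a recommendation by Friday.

My estimate depends on product made per enzyme before it dies, and these endpoints may not transfer to a phosphate-free process. Phosphate can hasten inactivation and slow copper reduction about tenfold in one LPMO while barely touching another. The ranking could reverse. Evidence is too thin for a family rule, and multiplying yields by ten would be wrong, since slower reduction lowers output only when re-reduction is limiting.

I will request full progress curves for both candidates in phosphate, MOPS and the actual process liquid, at matched pH and temperature, starting with 100 µM ascorbate and 50–100 µM H₂O₂. Where curves level off with peroxide remaining, a restart with fresh enzyme will indicate inactivation. If peroxide runs out, the yield gives only a lower bound on lifetime turnover.

Next I will have ascorbate and fibre lowered separately, since a widening buffer gap would suggest limiting reduction.

Initial rates will set the residence time. Moles of enzyme needed will equal the target moles of oxidized sites divided by total turnover under process conditions.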